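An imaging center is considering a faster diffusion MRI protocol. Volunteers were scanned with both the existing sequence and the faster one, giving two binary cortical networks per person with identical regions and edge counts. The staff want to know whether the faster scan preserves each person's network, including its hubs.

Comparing degree, clustering, betweenness and length distributions by their largest cumulative gap, max(KS), is customary, but it underweights long-range errors. At fixed edge count, protocol differences amount to moved edges. Short edges close many triangles, so moving them, even at matched length, shifts clustering and raises the score. Moving long edges registers less, yet displaces hubs more.

Hence, calculate the fraction of original edges retained separately by length, especially beyond 90 mm, and correlate regional degree ranks. Evidence for the imbalance is narrow, so confirm it by rewiring a reference network.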